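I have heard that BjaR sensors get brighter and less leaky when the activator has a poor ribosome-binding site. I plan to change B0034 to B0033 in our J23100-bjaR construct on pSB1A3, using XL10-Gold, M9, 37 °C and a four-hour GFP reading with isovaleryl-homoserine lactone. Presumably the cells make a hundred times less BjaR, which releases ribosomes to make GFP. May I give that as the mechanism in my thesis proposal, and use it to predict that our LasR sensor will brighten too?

You can state the effect, but present the ribosome explanation only as a possibility. In your system, making less BjaR reduces uninduced fluorescence about tenfold and increases induced fluorescence about fourfold, while the EC50 rises about fourfold. The background falls because BjaR activates its promoter without inducer. The cause of the higher output remains unresolved. Freed resources could account for it, but so could relief from a more specific interference with transcription by excess BjaR.

Leave out the hundredfold drop in protein, too. About 1% is the nominal translation strength of B0033 relative to B0034, and the actual amount of BjaR need not follow it.

Nor does the idea justify predicting a brighter LasR sensor. If LasR is strongly expressed and leaky, B0033 is a sensible first construct, to be retained if its signal holds at your working dose.

For BjaR, go ahead with the swap, keeping ATG and GFP translation unchanged, and add S107R if you need the sensitivity back. Write, "We will weaken bjaR translation to reduce leak and increase induced output."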